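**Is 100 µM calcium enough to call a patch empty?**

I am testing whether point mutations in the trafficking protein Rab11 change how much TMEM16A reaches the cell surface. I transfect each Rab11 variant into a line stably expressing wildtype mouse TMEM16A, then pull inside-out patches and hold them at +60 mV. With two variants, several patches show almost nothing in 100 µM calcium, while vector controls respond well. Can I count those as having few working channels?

**Best answer**

Yes, provided the patches pass the ordinary checks.

You would have reason to hesitate if you had altered the channel's own calcium-binding residues. That can push the EC50 from around 1 µM into the millimolar range, hiding channels that a less affected activator, such as cadmium, could still open. Your mutations are in Rab11, however, and your TMEM16A is wildtype. Its binding site is intact, and you are applying roughly a hundred times its EC50, so keep your present control.

Take a baseline in calcium-free solution, switch to 100 µM calcium, and wash back to baseline. Measure the reversible component at the same short interval after each excision, so that rundown does not bias one group. Exclude sealed vesicles, keep pipette sizes similar, and interleave your vector controls.

Include the valid zero-current patches when you compare groups, because channel numbers vary widely between patches. Consistently smaller currents support fewer working channels in the membrane. Surface labeling will tell you whether there is also less channel protein there.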